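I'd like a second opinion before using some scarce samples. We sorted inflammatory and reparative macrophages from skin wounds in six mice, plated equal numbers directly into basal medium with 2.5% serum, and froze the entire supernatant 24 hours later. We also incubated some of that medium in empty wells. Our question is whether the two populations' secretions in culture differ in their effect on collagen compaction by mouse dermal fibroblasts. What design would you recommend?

Your cells went straight into medium without polarising agents, and you kept everything from their first day in culture. Trouble arises when macrophages are stimulated in the dish and the medium is replaced to remove LPS/IFN-γ, taking the initial inflammatory cytokines with it. You had no agents to remove and discarded no interval, so a standard supernatant transfer is appropriate.

Thaw the samples on ice and spin out any debris. Cast gels with a fixed fibroblast density and collagen concentration, let them set, and add the same proportion of supernatant to each. Use your empty-well medium as the control, and maintain 2.5% serum throughout.

Photograph the gels on release and after 24, 48 and 72 hours, and express the area lost as a percentage of the starting area. Average replicate gels for each sample, then compare the two populations as pairs from the same mouse. A consistent difference can be read as an effect of how those populations conditioned their medium during that day.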